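A hasty reader sees a normal-sized PCR band after a fly transposon has excised, and declares the gene intact. Such a line can still lack detectable protein, possibly because of a small regulatory lesion far away. Antibody staining and complementation reveal what sizing misses. In general, a test modelled on the usual positive misclassifies the unusual one.

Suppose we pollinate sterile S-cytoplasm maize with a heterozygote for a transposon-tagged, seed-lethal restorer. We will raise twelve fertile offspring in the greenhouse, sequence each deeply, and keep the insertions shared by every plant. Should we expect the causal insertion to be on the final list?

Notice that candidates must meet a fixed requirement before any is examined. Wherever a true case can miss that requirement, it is lost without warning.

| Part | Flies | Maize |
|---|---|---|
| Requirement | Altered band size | Presence in every plant |
| True case lost | Mutant with a normal band | Causal insertion missing from one plant |
| Wrong conclusion | The line is normal | The insertion is irrelevant |
| Independent test | Staining and complementation | Allelism cross |

The biology differs, and the maize explanation has to be learned. Mutations at many loci restore pollen, and since only restored pollen functions, every cross selects new ones. A fertile offspring can thus lack the original restorer. The rate is uncertain, but at an illustrative 2–6% per plant, expect to lose the right insertion about 22–52% of the time.

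Require ten of twelve instead, which retains it about 97% of the time at the higher rate. Check noncarriers by PCR and cross them with known S-cytoplasm heterozygotes. Count about half defective kernels against the candidate, and treat normal kernels as evidence of a new restorer.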